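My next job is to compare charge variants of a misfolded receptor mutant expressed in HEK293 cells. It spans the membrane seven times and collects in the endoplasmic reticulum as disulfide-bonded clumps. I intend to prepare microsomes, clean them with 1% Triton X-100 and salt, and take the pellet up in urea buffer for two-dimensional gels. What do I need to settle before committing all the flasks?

What catches my eye is that membrane-anchored aggregates will meet Triton before they have to dissolve in urea. With certain overexpressed single-pass proteins in Saccharomyces cerevisiae, those washes enlarge the aggregates and leave them resistant to focusing buffer, which dissolves them almost completely from unwashed membranes. That has not been established for a multi-pass receptor in human cells, but I can't assume mine is exempt.

I'll divide one microsome preparation into thirds, leaving one unwashed, washing one as planned, and washing one identically without Triton. Each gets extracted in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, then spun at 16,000 × g for 45 minutes at 20°C. I'll immunoblot equal proportions of input, washes, extract and pellet in reducing SDS buffer.

If all three extracts hold most of the starting receptor, the wash can stay. If none does, the comparison settles nothing, and I'll try SDS or guanidine with reductant for recovery, though not for direct focusing. If Triton moves receptor into the pellet or washes, I'll drop it.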